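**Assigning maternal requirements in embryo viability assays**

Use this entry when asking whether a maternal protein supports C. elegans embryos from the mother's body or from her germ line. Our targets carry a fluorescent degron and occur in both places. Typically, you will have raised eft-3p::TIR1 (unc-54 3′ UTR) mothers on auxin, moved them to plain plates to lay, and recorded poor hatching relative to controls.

1. **Leave the tissue unassigned at first.** This nominally somatic driver can also deplete the germ line heavily, so embryos may simply lack their own maternal supply. Support comes from a single target treated at length, and results vary among labs. Check each new protein.

2. **Image the mothers' germ cells under assay conditions.** This step matters most, because hatching counts cannot locate the loss. Find the gonad's middle plane with an independent germline marker and average about three distal regions.

3. **Calculate (test − background)/(reference − background).** Untagged driver-plus-marker animals supply background, correcting for autofluorescence. Tagged animals without TIR1 supply the undegraded reference.

4. **Include every driver with and without auxin.** Partial degradation can precede treatment.

5. **Compare sun-1p with ges-1p and lim-7p.** These separate germline from intestinal and sheath requirements. A negative sun-1p result counts only if germline depletion at least matches that with eft-3p.

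6. **Compare germline-restricted with whole-animal RNAi.** This check does not depend on TIR1.

7. **Record a somatic requirement only if hatching fails with germline protein preserved.** Otherwise, germline loss remains a possible explanation.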